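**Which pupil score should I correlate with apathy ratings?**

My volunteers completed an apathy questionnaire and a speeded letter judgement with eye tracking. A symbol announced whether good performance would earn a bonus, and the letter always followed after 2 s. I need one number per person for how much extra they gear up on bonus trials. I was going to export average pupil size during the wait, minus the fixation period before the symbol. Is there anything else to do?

**Accepted answer:** Build your score from dilation rate. People apparently gear up at the last moment, leaving the sluggish pupil little time to grow, so your export could mostly contain drift and noise.

Regress cleaned pupil size on time in seconds, from 700 ms before the letter until 300 ms after it (200 ms if it could trigger a light reflex). Each volunteer's score is their bonus slope minus their no-bonus slope.

Support for this window is narrow and comes from condition averages. Before correlating with apathy, see whether scores from odd and even trials agree.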